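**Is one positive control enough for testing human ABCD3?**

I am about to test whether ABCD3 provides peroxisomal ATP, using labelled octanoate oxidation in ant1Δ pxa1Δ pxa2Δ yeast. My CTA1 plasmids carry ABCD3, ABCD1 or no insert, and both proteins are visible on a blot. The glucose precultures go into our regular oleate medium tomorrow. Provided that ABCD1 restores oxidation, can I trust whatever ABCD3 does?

**Best answer**

Inducing with oleate and relying on a positive control is the standard approach, but it can give a convincing false negative for ABCD3. The yeast make oleoyl-CoA, which ABCD3 handles well, apparently at the expense of ATP. The effect survives washing. ABCD1 prefers longer chains, so it can pass in a medium that hides ABCD3.

Move tomorrow's cultures into ethanol instead. Use 2% ethanol, 6.7 g/L yeast nitrogen base, 1 g/L yeast extract, 25 mM potassium phosphate at pH 6 and your supplements. Add no fatty acids, and remember that Tween 80 is a source of oleate. After a night at 28°C, the cells will have adequate β-oxidation capacity and CTA1 expression.

Assay them washed and free of glucose, and judge ABCD3 against the no-insert strain from the same medium. Competition is an inference from intact cells, so also check whether adding oleate to duplicate flasks reduces its advantage. Follow up any rescue with a peroxisomal ATP sensor, since oxidation depends on CoA as well.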